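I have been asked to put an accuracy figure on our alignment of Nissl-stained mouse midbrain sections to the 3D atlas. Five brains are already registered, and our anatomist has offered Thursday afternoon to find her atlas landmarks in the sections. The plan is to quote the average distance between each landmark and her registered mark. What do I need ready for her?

Each distance arises from her click followed by the software's mapping, so it contains both errors. Hers can be several times larger, and clicking again won't expose consistent mistakes. I'll reslice the atlas, distort the slices with saved transforms, register them with unchanged settings, and have her mark the unregistered slices blind. With true mapping G, estimated mapping T, landmark a, true section position s and her mark h, I'll report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| separately. Our real distances get labelled as combined.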